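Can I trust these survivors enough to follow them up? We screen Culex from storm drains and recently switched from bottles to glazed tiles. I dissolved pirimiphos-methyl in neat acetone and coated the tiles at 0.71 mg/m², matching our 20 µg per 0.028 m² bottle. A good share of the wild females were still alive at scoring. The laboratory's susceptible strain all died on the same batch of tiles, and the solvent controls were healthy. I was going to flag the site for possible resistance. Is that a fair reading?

Yes, flag it. A change from bottles to tiles can create false resistance when the compound has to be delivered with the adjuvant MERO, as neonicotinoids and flupyradifurone do. Those can lose one to two orders of magnitude of potency on a tile, so both adjuvant and dose must be recalibrated before survival means anything.

You used pirimiphos-methyl in neat acetone, however, and it carries over at roughly the same dose per area. Your conversion is also right, because 0.020 mg divided by 0.028 m² is about 0.71 mg/m². The dead susceptible strain shows that this batch delivered a lethal exposure, while the healthy controls show that solvent and handling were not doing the killing. Provided the wild and laboratory females were comparable in age and treated alike, reduced susceptibility is the natural explanation.

Keep your recipe and timings, and carry on including the reference strain. Then test mosquitoes from that site in standard bottles and base the official report on those, as there are no validated discriminating doses for tiles.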